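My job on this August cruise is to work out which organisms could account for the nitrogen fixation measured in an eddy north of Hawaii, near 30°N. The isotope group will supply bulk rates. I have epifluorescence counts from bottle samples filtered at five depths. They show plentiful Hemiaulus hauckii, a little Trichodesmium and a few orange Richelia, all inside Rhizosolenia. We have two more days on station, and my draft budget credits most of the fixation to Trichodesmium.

My budget assumes that all those H. hauckii are empty, and the filters cannot tell me that. Here their Richelia may fluoresce chloroplast red and vanish against the membrane, even when almost every cell has one. The orange ones in Rhizosolenia are no reassurance, since they show up either way. I could be omitting the most abundant nitrogen fixer in the eddy.

Before we leave, I need a gentle net tow. I will mount living cells from many chains in seawater on glass, count them, and press the coverslip until the contents spread. Using epifluorescence optics that pass red, I will call any host containing a trichome with a terminal heterocyst positive and count its heterocysts. Only dispersed cells can be negatives, and unreadable ones get their own tally.

For each depth, heterocysts per litre = filter hosts per litre × fraction positive × mean heterocysts per positive host. I must state that this treats the tow ratios as constant with depth.

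That establishes who is present. Assigning Richelia a share of the fixation still requires a separate measurement of its activity.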